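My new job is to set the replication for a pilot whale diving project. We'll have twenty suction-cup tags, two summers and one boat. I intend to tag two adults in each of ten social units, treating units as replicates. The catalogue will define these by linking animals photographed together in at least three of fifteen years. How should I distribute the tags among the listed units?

I'd be taking my replicates from connections that, once earned, last for ever. Such a list can only grow more connected, so it may unite groups whose members have mostly led separate lives.

That happens with sperm whales under the rule of two hours in two years. For pilot whales it's only a suspicion. Still, if a listed unit contains two sets, my tags could land on animals that seldom travel together. I could then mistake differences between sets for variation among companions, or leave a distinct group unsampled.

Accumulated links can hide gradual mergers even when no lone pair bridges the sets, so I need annual networks before allocating anything. I'll calculate daily half-weight indices and modularity for each well-observed year, using 0.3 as a rough flag, then count days together and apart. Cohesive units should show no persistent division, though sparse years can't establish that. Fluctuating subsets will get module labels. Originally distinct units will keep separate entries and a merger date, so I can also see which are now too closely associated to serve as independent replicates.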